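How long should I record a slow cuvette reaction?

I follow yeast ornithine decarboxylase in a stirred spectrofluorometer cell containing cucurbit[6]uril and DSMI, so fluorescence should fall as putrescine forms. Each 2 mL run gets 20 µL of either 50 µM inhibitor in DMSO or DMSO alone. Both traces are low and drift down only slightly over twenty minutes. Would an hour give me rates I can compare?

Cut the DMSO in the cuvette to about 0.005% or less. You have 1%, and DMSO competes with DSMI for cucurbit[6]uril, halving fluorescence near 0.056%. Little bound dye remains for putrescine to displace, so neither longer recording nor your matched blank restores the response.

Dissolve the inhibitor in water, or dilute a 10 mM DMSO stock through buffer to the same 0.5 µM dose. The limit is approximate, so confirm without enzyme that the new vehicle barely changes either the starting brightness or the drop after adding putrescine.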